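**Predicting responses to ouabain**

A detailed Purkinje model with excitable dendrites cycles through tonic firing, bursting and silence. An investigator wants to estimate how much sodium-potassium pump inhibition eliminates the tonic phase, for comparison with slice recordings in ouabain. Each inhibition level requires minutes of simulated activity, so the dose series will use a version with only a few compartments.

The endpoint, loss of tonic firing, can also result from simplification alone. Collapsing branches brings the dendritic spike generator too near the soma, and added load cannot replace distance. Insert one active dendritic cylinder between them, initially 400 µm long and 3 µm across. Tune its length at the model's axial resistivity, updating the membrane area correction, until all three drug-free phases match. Immediate bursting calls for more length, while absent bursting calls for trying both directions. Because validation is limited, confirm the estimated inhibition threshold in the detailed model.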